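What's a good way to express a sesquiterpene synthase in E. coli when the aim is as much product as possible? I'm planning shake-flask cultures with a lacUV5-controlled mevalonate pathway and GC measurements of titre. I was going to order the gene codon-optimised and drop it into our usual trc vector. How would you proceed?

**Best answer:** Start with the complete T7 setup: the synthase in pBbE7a, a T7 polymerase host such as DH1(DE3), and your pathway on a p15A plasmid. For the Streptomyces epi-isozizaene and pentalenene synthases, this yields around triple what pTrc99a does, probably because trc supplies too little enzyme, though upstream enzymes can rise too. Some synthases, such as chamomile α-isocomene synthase, barely benefit. So grow your trc construct beside it, with the host and pathway plasmid held constant, and keep T7 if it makes more.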